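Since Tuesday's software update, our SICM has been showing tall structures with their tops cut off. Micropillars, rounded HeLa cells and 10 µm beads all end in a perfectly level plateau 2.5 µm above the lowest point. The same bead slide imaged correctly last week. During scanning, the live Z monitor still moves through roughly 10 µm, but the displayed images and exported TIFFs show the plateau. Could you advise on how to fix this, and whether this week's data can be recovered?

The update has most likely introduced a 2.5 µm limit in the display or export scaling, so your data may well be intact. The Z monitor's 10 µm travel suggests that the pipette still follows the surface.

Back up this week's native files, then open one in the previous software version, or Gwyddion if it reads the format. Draw a profile across a bead with levelling off. If the dome is there, set the height range to automatic or full range, disable any clipping, and re-export everything as 32-bit floating point TIFF or a text matrix.

If the profile is still flat, open last week's bead file in the new version. A plateau there points to display or processing. If it looks normal, and only new files are flat in both versions, the heights were probably clipped during saving. Compare the recorded Z range, gain and calibration with last week's configuration, or roll back the update, and send both files to the vendor.

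Heights clipped during saving are recoverable only if a separate Z sensor channel or raw log was kept. The clipped TIFFs alone cannot restore them, although outlines and features below the plateau should remain usable.

Before resuming, check that a bead measures about 10 µm above the slide in both the native file and the export.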